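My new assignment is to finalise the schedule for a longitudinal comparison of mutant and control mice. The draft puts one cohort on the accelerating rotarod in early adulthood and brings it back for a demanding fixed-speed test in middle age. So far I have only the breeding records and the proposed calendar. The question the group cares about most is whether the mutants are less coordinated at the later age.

As drafted, the early visit would teach the mice part of the task that matters most. Mutants that learn well might then keep pace with controls at every speed despite a real impairment. Giving controls the same sessions would not fix this, as the benefit may depend on genotype. Nobody knows well how long such masking lasts, so I will not rely on the interval.

The essential change is to set aside littermates of both genotypes now and make the late fixed-speed test their first motor test. I will allocate mice randomly to early training or none, log all trials and ages, and test everyone at one age.

After checking individual trials and both sexes, I will estimate this interaction from mean latencies, with a confidence interval:

(naive control − naive mutant) − (trained control − trained mutant).

A clearly positive value would indicate that practice narrows the gap. That check is worthwhile because the existing evidence is slight. Normal performance in naive mutants would support preserved coordination.

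If we end up with only trained mice, any null must be reported with their history and the possibility of compensation.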